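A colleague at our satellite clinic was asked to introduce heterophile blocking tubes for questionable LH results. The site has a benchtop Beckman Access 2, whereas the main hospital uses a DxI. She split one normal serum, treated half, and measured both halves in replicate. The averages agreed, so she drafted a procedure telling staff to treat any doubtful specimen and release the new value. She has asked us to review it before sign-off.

Most people would start just as she did, by showing that a normal serum survives treatment unchanged. Here that check will usually pass even when the tubes are unsuitable. The Access 2 shares its LH assay design with the DxI, and blocking can produce sporadic false increases on either. Most sera shift very little, yet a considerable minority read from double to roughly forty times their original value. Replicating one serum cannot reveal differences between people.

She should split several interference-free sera, along with the doubtful specimens, and run both halves on the Access 2 and a Roche Cobas. Her existing replicates give a coefficient of variation (CV), and changes beyond 2.8 × CV should be flagged. She should list every treated/untreated ratio and count those reaching two, since a median would conceal them.

The instruction to release the new value must go. An increase that Roche does not reproduce is probably an artifact. Experience covers few laboratories and may not extend to her tube product, so she needs this local check before approval.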